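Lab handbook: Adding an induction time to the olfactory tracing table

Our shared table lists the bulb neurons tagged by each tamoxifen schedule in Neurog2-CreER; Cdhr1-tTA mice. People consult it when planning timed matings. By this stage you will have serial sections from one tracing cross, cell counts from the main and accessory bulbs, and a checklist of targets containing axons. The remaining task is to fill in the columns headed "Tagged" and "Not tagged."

Leave "Not tagged" empty until your reporter has been shown to display those cells and a second reporter agrees. TRE-tdTomato-sypGFP barely shows main bulb mitral axons, so mixed early cohorts look accessory-specific however many litters you cut.

1. Map recombination across induction times with Tau-mGFP-nLacZ. Its nuclear label depends directly on Cre.
2. Test your tracer where the missing type should be plentiful, which is E12.5 for mitral cells. Failure there makes its other negatives for that type uninformative.
3. Repeat your schedule with a reporter at another locus, such as ROSA26-TRE-mGFP. Hold drivers, dose and timing constant so that differences point to the reporter.
4. Compare density (labeled cells divided by layer length) and composition (subtype count divided by all labeled cells). A small, densely labeled structure can contribute a modest share. Expect fewer countable accessory and external tufted cells with membrane GFP, probably because fibers obscure them.
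5. Where reporters disagree, enter projections traceable to labeled source neurons as tagged. Inspect targets for local labeled cells first, since their processes can resemble incoming axons.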